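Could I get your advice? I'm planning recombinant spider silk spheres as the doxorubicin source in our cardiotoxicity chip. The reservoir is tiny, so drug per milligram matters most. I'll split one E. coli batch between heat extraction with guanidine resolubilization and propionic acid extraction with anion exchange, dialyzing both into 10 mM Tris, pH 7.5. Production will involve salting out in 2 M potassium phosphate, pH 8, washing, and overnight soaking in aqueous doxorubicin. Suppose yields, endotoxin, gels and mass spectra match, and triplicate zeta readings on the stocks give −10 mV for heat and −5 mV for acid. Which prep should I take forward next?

Doxorubicin is mostly cationic near neutral pH, so the more negative heat prep looks attractive. The question is whether that reading predicts how much drug a washed sphere will hold.

Matching gels and mass spectra make acid cleavage or a covalent change during heating an unlikely explanation for the gap. Matching endotoxin removes one reason to prefer either prep for cardiac cells. But if the chains are chemically the same and sit in the same buffer, any real charge difference probably reflects their folding, their aggregation or something travelling with them.

Your two routes could alter all of these. Guanidine unfolds silk as it dissolves it, while propionic acid can change its conformation and association, and dialysis need not erase either history. Anion exchange also strips out nucleic acids, which protein gels and mass spectra can miss. A little left in the heat prep could make it more negative and even bind doxorubicin, but might not survive washing in the particles.

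Then comes 2 M phosphate, which drives beta-sheet formation and repacks the chains as it precipitates them. Different starting states can yield spheres with different packing, size and exposed groups, so the charge ranking of the stocks could vanish or reverse. Loading also depends on hydrophobic binding and access to the sphere interior, neither of which zeta measures. Five millivolts between weakly charged protein solutions is thin evidence for any of that, however closely the triplicates agree. I'm confident it can't settle your choice, even though heat may turn out to win.

Take both through one small round of sphere making and overnight loading, in triplicate, and advance whichever retains more doxorubicin per milligram of recovered spheres after the washes you'll use for the chip. Include a silk-free tube carried through the same steps, because residual phosphate can encourage doxorubicin to precipitate and the drug sticks to plastic, both of which can pass for uptake. That costs about two days and measures what your reservoir needs.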